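When does an unchanged reading mean that nothing has changed? In the ear's hair cells, a calcium dye fades when sensory transduction stops, except in an upper zone where it is probably trapped in organelles. Measure that zone along with the rest, and the response shrinks or disappears.

Tiny cartilage spheres pose a related problem after thawing. Transfer straight into serum-free medium can kill their outermost cells, probably through osmotic stress, but the living core keeps overall viability high. In each case, unaffected material dominates a measurement meant to capture the affected material.

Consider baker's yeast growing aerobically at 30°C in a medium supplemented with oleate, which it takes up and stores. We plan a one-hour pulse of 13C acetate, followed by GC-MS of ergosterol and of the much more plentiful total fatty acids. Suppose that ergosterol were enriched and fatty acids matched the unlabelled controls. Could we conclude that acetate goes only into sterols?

The comparison sets two proportions side by side, although their denominators differ greatly. The same addition makes less impression on a larger total, and can sink below the noise. Stored fatty acid is the bright zone or the living core, and the hour's production is the part that changes. We would risk declaring a working pathway shut. Oleate might really reduce synthesis, but this result could not tell us.

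Procyclic trypanosomes grown with serum give this very pattern after overnight labelling, although they incorporate similar amounts of acetate into both classes. Their larger fatty acid pool probably conceals the label, since 14C detects it easily.

For the yeast, report fatty acid enrichment as below detection. Imaging cannot be borrowed from the other cases to sort this extract, so repeat the pulse with [1-14C]acetate at the same concentration. Transesterify in methanol and sulfuric acid (40:1) at 80°C for an hour, separate methyl esters from sterols by thin-layer chromatography, and compare the radioactivity in the two bands.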